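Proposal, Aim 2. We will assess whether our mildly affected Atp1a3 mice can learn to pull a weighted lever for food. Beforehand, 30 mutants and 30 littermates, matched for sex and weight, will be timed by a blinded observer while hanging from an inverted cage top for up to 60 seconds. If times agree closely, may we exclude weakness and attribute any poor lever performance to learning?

Review. Body mass is the customary objection to hanging tests, but your matching answers it. My concern is that you record only success at a task that can be accomplished in several ways. When one means fails, another can sustain the score and conceal the loss. Worms with a weak egg-passing pouch, for example, can look normal until they are immobilized, possibly because crawling helps push the eggs through.

Your grid offers comparable help. Impaired mice can hang as long as healthy ones, probably because they keep still, hook their hind paws and wrap their tails around the bars. You could then mistake weakness at the lever for poor learning.

So no, even closely matched times would leave a large deficit possible. Please film the test and score movement, hooking and wrapping. Add three 60-second trials on a 3 mm rod above padding, where mice must lift their hindquarters to travel, and count reaching an end post as success. With cage-top times alone, describe strength as unresolved.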